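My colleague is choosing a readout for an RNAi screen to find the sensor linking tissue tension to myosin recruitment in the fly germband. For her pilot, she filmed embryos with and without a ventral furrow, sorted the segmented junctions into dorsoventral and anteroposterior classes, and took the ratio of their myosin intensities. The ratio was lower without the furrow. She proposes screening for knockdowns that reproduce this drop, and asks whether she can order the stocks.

She should reanalyse the pilot before ordering, because it has not yet shown that there is recruitment for a sensor to explain. The furrow can drag bright junctions into the dorsoventral class with their myosin unchanged. Her screen might therefore select genes that merely affect furrowing or cell alignment.

Using movies synchronised to extension onset, she should regress each cell's junction intensities on cos2θ and sin2θ with an intercept, where θ is the angle from the anteroposterior axis. The coefficients a and b give the strength, A = √(a² + b²), which must be calculated before cells are pooled. They also give the tilt from dorsoventral, |½·atan2(−b, −a)|. She should compare A, dA/dt and tilt separately, with matched imaging and confidence intervals across embryos.

If the furrow raises A or speeds its rise, the screen has a basis and should use that readout. If only tilt differs, the pilot does not justify it, although a weak response could remain. Reports from other groups conflict, so her own movies should decide the purchase.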